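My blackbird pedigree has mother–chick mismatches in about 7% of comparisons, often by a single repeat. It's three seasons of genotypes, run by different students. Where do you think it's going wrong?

My best bet is inconsistent allele binning between students or runs. Blackbirds rarely lay in each other's nests, and microsatellite mutation is far too rare to explain 7%.

First, split the mismatches by locus and by whether mother and chick were genotyped together. An excess between batches points to binning, and plotting unrounded fragment sizes by season should show the offset. Re-call all the raw traces with one bin set, using shared samples to correct for changes in instrument, dye or size standard.

If mismatches persist within batches, look for stutter scored as an allele, or adjacent heterozygotes called as homozygotes. Agree on scoring rules and rescore blind to family. If mother and chick look homozygous for different alleles, suspect dropout or a null allele. Dropout usually resolves on repeating with better DNA, whereas a null needs new primers or dropping the locus. Pairs that mismatch at several loci suggest a sample swap or misidentified female, so check plate maps and ringing records.

To confirm, rerun about ten mismatching pairs side by side with a few matching ones. If the old batches can't be reconciled, retype the offending loci, and put the same three or four reference birds on every future plate. Allow for the remaining error in CERVUS or COLONY, and revisit any extra-pair paternity calls, since the same errors affect fathers.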